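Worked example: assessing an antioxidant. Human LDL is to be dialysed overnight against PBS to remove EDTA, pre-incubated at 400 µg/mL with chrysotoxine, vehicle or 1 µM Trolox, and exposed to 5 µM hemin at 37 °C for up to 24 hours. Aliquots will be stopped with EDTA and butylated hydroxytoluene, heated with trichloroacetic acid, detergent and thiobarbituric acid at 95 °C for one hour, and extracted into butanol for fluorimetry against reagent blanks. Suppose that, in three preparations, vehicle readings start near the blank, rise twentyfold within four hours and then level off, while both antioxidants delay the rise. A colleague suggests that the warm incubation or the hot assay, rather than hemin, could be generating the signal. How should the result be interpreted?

I'm reading a fluorescent adduct of thiobarbituric acid and malondialdehyde, some of which is released from lipid peroxides during heating. Could the hot step create the signal from unoxidised LDL? The earliest aliquots contain the same LDL and hemin and undergo the same heating, yet read near the blank. That rules out a substantial contribution, as I'd expect with EDTA and butylated hydroxytoluene present. The rise must reflect changes during incubation.

What would I see if hemin did nothing? Dialysed LDL can oxidise at 37 °C through trace metals, but in clean PBS I'd expect a slow drift over many hours as its own antioxidants are consumed. A twentyfold rise and plateau within four hours would require substantial metal contamination or already peroxidised LDL in all three preparations. That is unlikely, whereas 5 µM hemin readily produces such kinetics. A hemin-free incubation would quantify the small background.

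I also doubt that the compounds merely suppress fluorescence, since that would scale the readings down rather than postpone their rise.

I would interpret this as hemin-driven LDL peroxidation that chrysotoxine and Trolox both delay. I'd compare them by lag time or readings during the rise, since the curves may converge by 24 hours.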